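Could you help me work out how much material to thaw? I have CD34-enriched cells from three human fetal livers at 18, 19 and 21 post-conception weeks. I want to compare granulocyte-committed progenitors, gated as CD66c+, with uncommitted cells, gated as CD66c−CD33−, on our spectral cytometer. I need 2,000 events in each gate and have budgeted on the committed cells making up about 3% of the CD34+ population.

Drop the 3% assumption, which comes from postnatal marrow. At these ages, liver CD34+ cells express both CD66c and CD33 widely. Positives may be the majority, and your double-negative gate may be the one that runs short.

Spend a small aliquot from each donor first. Give both markers their own detectors and add CD34, CD38, CD45RA, CD90, CD49f and a viability dye. Use Fc block, fetal fluorescence-minus-one controls for the boundaries, and adult blood mononuclear cells for comparing brightness. The biggest fetal peak may well be positive.

Read the double-negative frequency directly, because multiplying two negative fractions fails when markers are correlated. For whichever gate is smallest, calculate:

Cells to thaw = 2,000 / (gate frequency among CD34+ cells × viability × CD34 purity × recovery).

Also plot both markers within CD34+CD38−CD45RA− cells carrying CD90 and CD49f. Any overlap means that your “committed” gate contains phenotypic stem cells. Name the groups by their staining until sorting and functional assays establish what they do. No reference percentages are available to replace this pilot.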